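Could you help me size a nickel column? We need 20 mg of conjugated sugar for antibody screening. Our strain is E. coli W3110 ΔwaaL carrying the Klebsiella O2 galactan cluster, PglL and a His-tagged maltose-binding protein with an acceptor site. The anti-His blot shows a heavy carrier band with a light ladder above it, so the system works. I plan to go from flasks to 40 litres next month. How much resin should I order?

Hold the order until you have settled the host. Nickel also captures unmodified carrier, which seems to be most of your product.

On an unsaturated blot, calculate G/(G+U), where G is the whole ladder and U is the unmodified band, both background-corrected. Verify the ladder with O2 serum and a control without PglL.

If conversion is low, confirm galactan synthesis by immunostaining a ligase-positive host, then delete wbbH through wbbL by Lambda Red, keeping wecA. W3110 makes no O-antigen, but its leftover genes can hinder glycosylation even without WaaL. With O2 and PglL, removing them can turn mostly bare carrier into mostly conjugate and raise sugar yield roughly tenfold. The evidence covers few carriers, so test yours.

Give both hosts identical plasmids, add 1 mM IPTG at OD600 0.6-0.8, and grow for 10-12 hours at 30 °C. Compare conversion and purified conjugate sugar per litre.

Divide 20 mg by the better host's yield to get your culture volume. Then order resin for the total tagged protein in that volume.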